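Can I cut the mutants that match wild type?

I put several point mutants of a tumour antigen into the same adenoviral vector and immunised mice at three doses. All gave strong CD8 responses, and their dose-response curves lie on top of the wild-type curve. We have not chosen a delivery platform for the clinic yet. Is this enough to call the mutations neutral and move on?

Mouse responses to a potent adenoviral vector can look alike even when one antigen design is better. Dilution may not help, possibly because it reduces the number of transduced cells while each still makes ample antigen. Your curves support a tie only for that vector in mice.

Before cutting anything, repeat the comparison in a weaker format. Try 1.5 µg of mRNA in lipid nanoparticles as an intramuscular prime and boost, after checking that wild type responds above background but clearly below the adenoviral level. Start with about ten mice per group, measure responses against wild-type antigen, and calculate mutant-to-wild-type ratios with confidence intervals for each platform. If a mutation should act on antigen-presenting cells, also compare the vectors in human monocyte-derived dendritic cells, paired within about six donors.

Keep reproducible winners that fold correctly and are no worse in your eventual vector. Drop a mutant once the sensitive comparisons also exclude a worthwhile gain. The evidence for masking is thin, so let this retest show whether it affects your antigen.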